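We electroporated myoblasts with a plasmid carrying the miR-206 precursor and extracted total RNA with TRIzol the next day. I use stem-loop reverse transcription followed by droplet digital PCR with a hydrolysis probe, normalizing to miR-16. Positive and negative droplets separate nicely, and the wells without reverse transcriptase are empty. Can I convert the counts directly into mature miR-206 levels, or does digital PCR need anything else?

Most people would accept the empty no-RT wells and report the Poisson-corrected counts. However, plasmid survives TRIzol extraction, and stem-loop assays can detect DNA encoding the precursor, even with a probe. Most of that signal needs reverse transcription, so your control misses it. The false template forms before partitioning, so droplets should count it too.

Digest 5 µg RNA for one hour at 37°C in 20 µL containing 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor. Add EDTA to 5 mM, heat at 75°C for 10 minutes, and chill. Process a matched aliquot without DNase. Requantify both and reverse transcribe equal amounts.

Calculate miR-206 copies divided by miR-16 copies for each aliquot. The mock ratio divided by the treated ratio estimates the inflation, and a value near one, within replicate error, means DNA contributed little.

The evidence covers only a few qPCR assays, so also run plasmid alone, with and without DNase, to confirm susceptibility and digestion on your platform. Report the treated values.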